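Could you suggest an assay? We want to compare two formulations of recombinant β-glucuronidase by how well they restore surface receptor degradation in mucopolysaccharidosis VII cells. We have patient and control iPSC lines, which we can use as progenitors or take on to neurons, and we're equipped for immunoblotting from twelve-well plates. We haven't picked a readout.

You're choosing a stand-in for a process with many branches. A repair shows only if that stand-in uses a broken branch, in cells where it is broken. Otherwise good and useless treatments score alike.

The customary choice, EGFR, could make both formulations look inert, because MPS VII neurons can degrade it normally with or without enzyme. On limited evidence, they fail to degrade the coxsackievirus and adenovirus receptor (CAR) until treated, possibly because it enters through lipid rafts. Progenitors handle both normally.

Use neurons, then, and measure both receptors in control, untreated and treated cultures. In separate wells, bind EGF or, for CAR, canine adenovirus type 2 fiber knob protein at 200 ng/mL for 15 minutes at 4°C. Chase without ligand at 37°C, initially to 24 hours for EGFR and 2 hours for CAR, adjusting until controls show clear loss. Compare formulations on whichever receptor untreated patient neurons retain.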